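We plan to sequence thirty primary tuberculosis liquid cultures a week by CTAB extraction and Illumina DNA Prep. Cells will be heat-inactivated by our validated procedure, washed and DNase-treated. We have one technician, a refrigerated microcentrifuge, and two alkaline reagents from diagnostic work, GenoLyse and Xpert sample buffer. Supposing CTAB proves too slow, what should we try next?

Most people would ask first about infection risk, but your validated inactivation comes before any extraction.

Both faster options involve chemistry that appears to destroy what you need to measure. That argument often goes too far, because detection can manage on whatever endures. Histologists run long antibody stains assuming that paraffin processing kills fluorescent proteins, yet strongly expressed ones can remain visible, probably because only some need survive.

Your equivalent would be rejecting both reagents because alkali separates the strands that tagmentation needs, and then buying a replacement unnecessarily.

Try GenoLyse. With purification it can match CTAB for mapping and depth, although the reason is unknown and the evidence is modest. Heat at 95°C for ten minutes, spin, ethanol-precipitate the supernatant, dissolve in 20 µL of water, and clean with 20 µL of AMPure XP beads. Avoid Xpert buffer, which fails even with impressive yields. Screen with a roughly 600 bp mycobacterial PCR, which picks up that failure, and switch once several individual cultures give good libraries and depth.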